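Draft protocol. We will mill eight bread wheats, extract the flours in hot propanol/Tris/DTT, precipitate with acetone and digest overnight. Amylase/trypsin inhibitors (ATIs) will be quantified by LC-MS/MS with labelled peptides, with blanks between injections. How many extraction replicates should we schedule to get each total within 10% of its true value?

Comments. Your blanks already cover carryover, the familiar worry. But you discard two fractions before measuring, and selective losses recur in every replicate. In immunoprecipitation, similarly, heavy crosslinking can strand a protein in the waste pellet, probably by enmeshing it, however often one repeats the experiment.

Here ATIs may leave with the residue or acetone, giving precise but low totals. Despite high protein yields, your workflow can recover less than bicarbonate does, especially of 0.19, 0.53 and WASI. The cause is uncertain and laboratories report differing outcomes, so settle extraction first.

1. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature.
2. Pool, vacuum-dry and digest.
3. Compare each ATI against your draft method in replicate flours.
4. Set replication from the scatter of the method that recovers more.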